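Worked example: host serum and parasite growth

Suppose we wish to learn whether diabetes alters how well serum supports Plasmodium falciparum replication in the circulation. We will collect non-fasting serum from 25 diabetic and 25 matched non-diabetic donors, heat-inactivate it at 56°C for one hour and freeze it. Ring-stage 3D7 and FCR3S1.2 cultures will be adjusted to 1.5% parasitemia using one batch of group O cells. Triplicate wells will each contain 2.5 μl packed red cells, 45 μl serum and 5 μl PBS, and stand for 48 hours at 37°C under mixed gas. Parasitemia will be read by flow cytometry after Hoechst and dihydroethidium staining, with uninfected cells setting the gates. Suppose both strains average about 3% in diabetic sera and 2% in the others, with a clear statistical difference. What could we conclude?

The first consideration is whether a sealed-off supply of serum can represent the circulation for 48 hours. In the body, glucose is continually replaced and lactate removed. Here, cells at nearly 5% hematocrit receive a single portion of serum, without the glucose or buffer normally supplied by culture medium.

A rough budget shows how much this matters. At 5 to 6 mM, 45 μl of non-diabetic serum holds about 250 nmol of glucose, while diabetic serum at 10 to 15 mM holds 450 to 675 nmol. Uninfected red cells consume roughly 1.5 to 2 mmol per liter of cells per hour, so 2.5 μl would use 180 to 240 nmol over the assay. Mature parasites raise their host cell's consumption by up to 50- to 100-fold, so 1.5% parasitemia plausibly adds another 100 to 200 nmol. Demand therefore exceeds the supply in a typical control well, with the shortage arriving as schizonts mature and merozoites need to reinvade. Many diabetic wells would still have glucose.

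Lactate accumulation could also restrict growth by acidifying both sets of wells, although this would not readily explain the diabetic advantage. The yields fit stressed cultures: parasitemia rises only 1.3-fold and twofold, whereas well-fed cultures usually multiply severalfold per cycle. Agreement between strains offers no reassurance, because both depend on glucose.

The result would show that diabetic sera support more growth in this unfed culture, most likely because their glucose lasts longer. It would not establish better replication in diabetic circulation, where even normal glucose levels are continuously maintained. Glucose should be measured in starting sera and spent wells, and the comparison repeated at much lower hematocrit, around 0.5%, or with frequent serum replacement, so that each donor's level stays near its starting value. Supplementing control sera to diabetic glucose levels would test the explanation directly. The gap will probably shrink or disappear once depletion is prevented.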